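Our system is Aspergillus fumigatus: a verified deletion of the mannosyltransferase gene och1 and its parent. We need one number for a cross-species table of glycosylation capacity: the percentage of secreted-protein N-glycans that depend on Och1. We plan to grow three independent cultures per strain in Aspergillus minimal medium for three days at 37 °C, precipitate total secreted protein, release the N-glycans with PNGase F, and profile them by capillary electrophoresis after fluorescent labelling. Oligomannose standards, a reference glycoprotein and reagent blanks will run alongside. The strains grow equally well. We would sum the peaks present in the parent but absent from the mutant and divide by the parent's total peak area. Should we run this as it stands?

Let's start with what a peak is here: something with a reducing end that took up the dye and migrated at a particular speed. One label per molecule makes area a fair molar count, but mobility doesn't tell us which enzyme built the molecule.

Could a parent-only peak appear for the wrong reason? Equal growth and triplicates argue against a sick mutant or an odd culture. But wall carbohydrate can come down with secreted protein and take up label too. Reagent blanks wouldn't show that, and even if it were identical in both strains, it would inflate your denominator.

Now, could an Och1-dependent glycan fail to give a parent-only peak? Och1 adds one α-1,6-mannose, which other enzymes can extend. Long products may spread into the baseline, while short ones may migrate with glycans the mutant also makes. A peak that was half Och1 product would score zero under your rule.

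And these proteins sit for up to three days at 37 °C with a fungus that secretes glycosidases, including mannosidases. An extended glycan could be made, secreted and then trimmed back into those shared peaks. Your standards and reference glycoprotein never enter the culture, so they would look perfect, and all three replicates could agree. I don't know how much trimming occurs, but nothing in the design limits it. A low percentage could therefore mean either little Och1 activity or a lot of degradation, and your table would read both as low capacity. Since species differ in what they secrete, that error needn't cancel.

Before chasing degradation, though, let's take the other possibility seriously: the parent might hardly use Och1 in this broth. Your table is about what the species can make, while one medium shows only what it makes there. No faster harvest or better arithmetic would recover a glycan that was never built.

That much is logic. Which way your medium pushes things is something only trying it reveals, and the experimental evidence, though slim, is unfavourable. In Aspergillus minimal medium the wild type tends to look just like the deletion, whereas in Sabouraud broth it shows extra, Och1-dependent peaks. The gene is probably expressed differently, but the trigger isn't known. You'd most likely get a tidy, misleading zero.

I'd therefore add parallel cultures of both strains in Sabouraud broth, using 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre at pH 5.6, for the same three days at 37 °C. Carry some sterile broth through the workup so that its own glycans aren't counted as fungal. If parent-only peaks appear there and not in minimal medium, you've seen the dependence directly. Give the table a percentage for each medium, labelled as such.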